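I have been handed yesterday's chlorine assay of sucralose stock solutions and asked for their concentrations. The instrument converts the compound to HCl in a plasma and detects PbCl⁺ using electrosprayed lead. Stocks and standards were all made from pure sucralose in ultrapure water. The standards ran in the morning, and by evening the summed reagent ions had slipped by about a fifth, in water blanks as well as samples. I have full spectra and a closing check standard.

A slow decline like this usually arises when spray output or ion transmission drifts, so that fewer ions of every kind reach the detector. Reagent and product signals then fall together, and their ratio cancels the change.

When would that ratio mislead me? It would if a matrix acid were turning the lead reagents into other reactive ions. Phosphoric acid makes PbH₂PO₄⁺, which probably still ionizes HCl, so the original reagents fall much further than PbCl⁺ and normalization inflates the answer. But these solutions contain only sucralose and water, and the decline is there in the blanks too. There is no sample matrix to cause that conversion.

I will normalize as usual. For every injection, I will divide PbCl⁺ by the sum of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including hydrates, and subtract the blank ratio. I will fit the standards' ratios against concentration and read the stocks from that line. If the closing standard falls within our normal limits after the same treatment, I will report the concentrations.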